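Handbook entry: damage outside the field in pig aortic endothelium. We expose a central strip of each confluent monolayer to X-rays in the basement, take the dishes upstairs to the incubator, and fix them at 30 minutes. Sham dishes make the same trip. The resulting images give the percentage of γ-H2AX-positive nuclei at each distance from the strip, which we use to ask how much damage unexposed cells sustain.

Distant damage appears to arise as cells relay and regenerate a signal. Carrying dishes probably dilutes the local messengers sustaining that relay, reducing damage even millimetres away.

1. Keep dishes warm and motionless, with medium unchanged, from exposure until fixation, so that messengers can accumulate.
2. Label carried results as probable underestimates, because shams have no radiation-induced signal to lose and cannot correct them.
3. Fix stationary and carried dishes at the same delay, subtract their respective shams, and take the difference. Evidence is thin, and pig cells may behave differently.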